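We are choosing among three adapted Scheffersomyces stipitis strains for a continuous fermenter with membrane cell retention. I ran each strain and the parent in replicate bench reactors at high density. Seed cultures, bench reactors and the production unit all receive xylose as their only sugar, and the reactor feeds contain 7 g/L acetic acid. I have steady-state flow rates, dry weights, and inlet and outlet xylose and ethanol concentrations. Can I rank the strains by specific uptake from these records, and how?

Steady-state readings like yours arise when cells that have long been using xylose consume it at a rate that balances supply and outflow. They reflect the performance of fully induced cells under acid stress.

Such readings can mislead when production cells must consume glucose first and then induce xylose metabolism. Adaptation may improve that transition, and finding the best strain then calls for both glucose-grown and xylose-grown inocula. Your cells receive only xylose from seed to production, so they never make that transition. Go ahead with the records you have.

1. For each run, choose a window in which biomass, residual xylose and ethanol are stable. Confirm that temperature, pH, aeration, feed and cell bleed were comparable. Oxygen supply strongly affects this yeast, and pH determines how much acetic acid is undissociated.
2. Check that appreciable xylose remains in the outlet. If a reactor consumes nearly everything, its rate reflects the feed supply, and you will need a higher loading to measure capacity.
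3. Calculate the dilution rate D as total liquid flow divided by working volume. Volumetric uptake is D × (inlet xylose − outlet xylose).
4. Divide volumetric uptake by the dry biomass concentration inside the reactor to get specific uptake, in grams of xylose per gram of cells per hour.
5. Calculate yield as ethanol formed divided by xylose consumed, so that you do not reward uptake that makes little product.
6. Express each strain's rate relative to the parent's. Estimate uncertainty from independent reactor runs, since repeated samples from one vessel are not independent replicates.

Choose the strain with the best uptake at an acceptable yield. Then confirm on the production feed that it maintains both its biomass and the volumetric rate you need.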